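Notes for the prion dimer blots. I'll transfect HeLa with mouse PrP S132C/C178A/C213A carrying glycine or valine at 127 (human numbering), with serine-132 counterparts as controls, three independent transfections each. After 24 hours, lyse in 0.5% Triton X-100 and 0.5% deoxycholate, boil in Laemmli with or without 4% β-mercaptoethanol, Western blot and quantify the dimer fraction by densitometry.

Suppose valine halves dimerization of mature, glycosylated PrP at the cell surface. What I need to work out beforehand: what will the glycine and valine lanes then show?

The assay traps dimers through an engineered cysteine. When two PrP molecules bring residue 132 together, a disulfide can join them, giving a band at about twice the monomer mass that disappears with β-mercaptoethanol. A whole-cell lysate reports such links wherever they formed, so it reflects surface dimerization only if the construct folds and reaches the surface.

That is the difficulty here. C178 and C213 in mouse numbering form PrP's only native disulfide, which joins helices 2 and 3 and is needed for the globular fold. Replacing both with alanine should give misfolded protein that is largely retained inside the cell, chiefly in the ER, with immature glycans and a tendency to aggregate. Little or none will be the mature surface PrP on which valine is supposed to act.

I therefore expect both glycine and valine lanes to show relatively sharp, immature bands in place of the broad smear of complex-glycosylated PrP. There may well be a reducible dimer band, but it would come from misfolded molecules meeting inside the cell, or from free cysteines oxidizing after lysis. Its fraction could be similar in both lanes or differ for unrelated reasons, and there is no basis for predicting a halving. The serine-132 controls would show that the link needs the introduced cysteine, but they share the folding defect and cannot reveal it. Equal lanes could thus hide a real effect of valine.

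I should remake the glycine and valine constructs as S132C with both native cysteines intact, along with matching serine controls, and add N-ethylmaleimide before and during lysis. I will confirm maturation by Endo H resistance and surface delivery by biotinylation or PI-PLC release. In that surface pool, the supposed effect should appear as roughly half the dimer fraction with valine, with both dimers collapsing to monomer on reduction.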